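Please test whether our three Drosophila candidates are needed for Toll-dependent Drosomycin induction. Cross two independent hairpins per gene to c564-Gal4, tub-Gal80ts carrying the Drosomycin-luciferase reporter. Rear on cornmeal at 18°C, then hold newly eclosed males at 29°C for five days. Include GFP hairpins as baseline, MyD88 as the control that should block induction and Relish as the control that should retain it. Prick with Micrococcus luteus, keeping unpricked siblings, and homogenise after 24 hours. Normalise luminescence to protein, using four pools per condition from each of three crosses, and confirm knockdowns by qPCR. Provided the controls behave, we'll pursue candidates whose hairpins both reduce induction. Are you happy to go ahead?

Let's follow a fly from the vial to the luminometer and see what could imitate a Toll defect. Rearing at 18°C keeps Gal80 active and limits developmental knockdown. Moving to 29°C releases Gal4, but also changes metabolism and may reduce luciferase stability. The GFP hairpin flies experience the same shift, so temperature alone should not single out a candidate. Five days may leave some long-lived protein behind even when qPCR looks good, but that weakens a negative result, and we are only acting on positives.

The needle wounds the fly and can introduce microbes from the cuticle or food, while Drosomycin can receive some input from the Imd pathway. Unpricked siblings do not separate injury from infection. However, our question is whether induction depends on Toll, and loss with MyD88 knockdown alongside retention with Relish knockdown addresses that. Micrococcus luteus supplies the lysine-type peptidoglycan suited to this test, so a sterile prick would be unlikely to change our shortlist.

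Homogenising releases eye pigments and activates melanisation, either of which could reduce the measured light. Bacterial pigment from a needle tip should be negligible, and the flies are processed alike against a transgenic baseline. Modest pigment differences in diluted lysate are unlikely to mimic a substantial loss of induction, particularly with unpricked siblings of each genotype for comparison. Protein normalisation handles differences in size and extraction, and using males avoids variable egg content.

Finally, c564 is active beyond the fat body, and a knockdown could impair that tissue's general performance. Those possibilities bear on where and how a hit acts, which follow-up work can establish. Requiring two independent hairpins already makes an off-target explanation unlikely.

I am fairly confident that none of these risks undermines the decision being made. We should go ahead as planned and, provided the controls behave, pursue candidates for which both hairpins reduce induction.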